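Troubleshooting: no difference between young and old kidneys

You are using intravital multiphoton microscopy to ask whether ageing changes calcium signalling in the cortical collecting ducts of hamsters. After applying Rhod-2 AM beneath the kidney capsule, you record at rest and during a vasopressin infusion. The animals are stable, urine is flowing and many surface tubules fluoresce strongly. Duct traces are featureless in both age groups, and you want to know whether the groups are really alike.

The standard remedy for weak AM dye signals is to block export with an anion transport inhibitor, but that is unlikely to help here. In mouse kidney, subcapsular Rhod-2 AM fills proximal tubules and largely misses collecting ducts even when sulfinpyrazone is added. Poor access is the likelier, though unproven, cause. Empty cells look alike at any age.

To confirm the fault, compare duct cytoplasm inside and outside the injected area, identifying ducts by their branching and cobblestone lining. Similar brightness points to failed loading. Do this check yourself, since the evidence is qualitative and comes from mice.

To correct it, switch to micropuncture and pilot the following settings.

1. Secure the exteriorised kidney within reach of a micromanipulator.
2. Take Rhod-2 AM up in DMSO, dilute with saline to around 100–200 µM, and load a sharp micropipette with an opening of a few micrometres.
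3. Pick out distal segments by the delayed arrival of an intravenous, filterable green tracer.
4. Infuse gently into or immediately beside several of them, advancing further if the capsule lifts. Retract and leave about 30 minutes for ester cleavage.
5. Repeat the brightness comparison and make sure that fluid still passes. Vary dose or position until the ducts are clearly labelled, discarding damaged cells and those with mitochondrial dots.
6. Check that fluorescence holds for the entire protocol, then collect matched baseline and infusion periods at about one frame per second. Monitor lumen width as a crude flow indicator.
7. Test with local ATP last, before accepting any negative result.
8. Express background-corrected signals relative to the level between peaks. Compare changes in average signal and peak frequency with vehicle in each age group, treating hamsters as replicates and avoiding responder percentages.

After the fix, resting traces may look busy. Loaded mouse cells in freely flowing ducts can peak about threefold on their own, so credit vasopressin only with changes beyond baseline activity and vehicle.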